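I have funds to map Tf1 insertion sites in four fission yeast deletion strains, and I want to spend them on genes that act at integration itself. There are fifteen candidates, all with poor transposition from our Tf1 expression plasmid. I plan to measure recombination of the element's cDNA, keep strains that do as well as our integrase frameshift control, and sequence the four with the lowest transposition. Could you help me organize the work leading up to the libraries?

The choice of strains matters most, and your filter could admit the wrong ones. With plasmid-expressed Tf1 in fission yeast, the frameshift retains about half of normal recombination. An element that makes stable integrase with a dead active site retains about two-thirds, although it cannot integrate either. A deletion can thus equal your control while losing more than a block in catalysis would explain.

I would work in this order.

1. Put wild-type Tf1, the frameshift and an active-site mutant into your parental strain, all with the same reporter. Keep three or more independent transformants of each, and of every deletion carrying wild-type Tf1.
2. Validate the controls. Both defective elements should give only background transposition, and the active-site version should accumulate as much integrase as wild type.
3. Induce everything side by side for four days in liquid, then plate dilutions on selective and nonselective media. Calculate recombinants per viable cell and normalize to wild type. Patches are too coarse for this decision.
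4. Use the active-site mutant as your standard if it repeatedly exceeds the frameshift. If they come out level, your original control will do. Let the spread among transformants determine how far below the standard a strain must fall to fail.
5. Blot every candidate for integrase and Gag, the structural protein. Drop from the sequencing list any with half the normal amount or less of either. A strain can pass the recombination test despite poor expression.
6. Save the low recombiners for a direct cDNA measurement. Their scores alone don't prove that an earlier step is broken.

Only then rank the survivors by their transposition defects. Make libraries from the best four alongside the parent, and if fewer than four qualify, put the spare money into biological replicates of those that do.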